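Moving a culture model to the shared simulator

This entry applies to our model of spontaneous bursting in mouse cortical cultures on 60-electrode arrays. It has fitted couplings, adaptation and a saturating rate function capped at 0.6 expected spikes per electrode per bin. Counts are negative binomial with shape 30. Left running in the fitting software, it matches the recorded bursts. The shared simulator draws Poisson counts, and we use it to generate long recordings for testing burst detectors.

Copy the parameters and use the simulator's standard sampler.

Changing samplers matters when the mean count λ during bursts approaches or exceeds the shape r. Negative-binomial sampling then produces extra runs of zeros, which seem to help end bursts, so Poisson sampling can prolong them. Here λ never exceeds one fiftieth of r, and the counts are already practically Poisson.

1. Record the largest variance ratio, 1 + λmax/r, in the transfer log. It is 1 + 0.6/30 = 1.02. At that ceiling, about 55% of bins are empty under either distribution, so there is no meaningful excess of zeros to lose.
2. Transfer the biases, coupling filters and adaptation parameters unchanged. Refitting would disturb couplings that already produce the right behavior.
3. Enter the same rate function, λ = λmax/(1 + exp(−H))^γ, where H adds the bias and filtered spikes and subtracts adaptation. Confirm that an exponential default has not replaced it, because saturation helps set the level of activity within bursts.
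4. Keep the original bin width dt and the update c ← c(1 − dt/τ) + S·dt/τ, where S is the count and τ is each adaptation timescale. If the simulator expects spikes per second, supply λ/dt with dt in seconds. A unit error would rescale all firing.
5. Select the built-in Poisson generator. Custom sampling code would recover at most 2% more variance, which does not justify maintaining it.
6. Do the usual acceptance run, with the model driven by its own spikes. Compare burst lengths, spike totals, spacing and electrode recruitment order with the recording. This catches mistakes such as a transposed coupling matrix or a shifted filter.
7. Generate the long recordings, and archive the seed, parameters and sampler setting so that others can reproduce them. Repeat the first step whenever a new fit replaces this one, since its ceiling or shape may differ.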